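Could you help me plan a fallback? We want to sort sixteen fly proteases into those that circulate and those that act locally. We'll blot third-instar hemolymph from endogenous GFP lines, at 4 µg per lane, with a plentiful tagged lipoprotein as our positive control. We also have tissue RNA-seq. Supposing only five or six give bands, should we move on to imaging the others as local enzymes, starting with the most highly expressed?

Your "local" category would be defined entirely by a failure to see something. Whenever a class is built that way, it collects everything the method overlooks along with its real members, and one strong control cannot tell you the proportions.

A circulating protease might lose its GFP during maturation, fold badly with it, or sit below antibody background. Those are probable explanations for misses, and on the sparse evidence available this blot can overlook half or more of real hemolymph proteins. Six bands could thus be what you get when all sixteen circulate, and you might spend months seeking local roles for systemic enzymes.

Your next experiment should establish how often the blot misses proteins known to circulate. Obtain five or more with comparable endogenous tags, including scarce and cleaved ones of various sizes. Run them exactly as you run the proteases, with an untagged line for background and an intracellular GFP line for leakage, and count every control, visible or not.

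Multiply the detected fraction by sixteen. If your protease count is near that figure, the blot gives no evidence for a local class at all. If it is far lower, some may be local, or your controls may be easier to see. Don't use the RNA-seq to decide which blanks to believe, since transcript level isn't known to predict misses. Record them as inconclusive, and try enriching the important ones from hemolymph.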